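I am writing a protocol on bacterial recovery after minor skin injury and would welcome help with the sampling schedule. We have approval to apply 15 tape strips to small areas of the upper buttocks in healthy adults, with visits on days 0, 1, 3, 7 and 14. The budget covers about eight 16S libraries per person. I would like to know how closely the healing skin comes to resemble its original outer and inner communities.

Take your inner reference at about 10 strips, and keep 15 for the injury. The fresh wound seems the natural reference, but bacteria live mainly in the outer layers, and their DNA becomes undetectable by about 15 strips. You would risk measuring recovery against reagent contaminants.

Labs report mixed results, so first check your tape and pressure with 16S qPCR at 0, 5, 10 and 15 strips. Adopt the deepest level that reliably exceeds blanks.

On day 0, mark three patches of about 2 cm² on one buttock and strip them 0, 5 and 10 times, adjusted to your pilot. Swab each once, straight away, with about 50 firm strokes of a moistened swab. Confirm that all three yield more than air-exposed swabs processed alongside them.

On the other buttock, strip four unswabbed patches 15 times. Use one per follow-up, since swabbing may remove the bacteria you are following.

This takes seven libraries, leaving one for a blank. Plot each follow-up's weighted UniFrac distance to both the surface and deep baselines of the same person.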